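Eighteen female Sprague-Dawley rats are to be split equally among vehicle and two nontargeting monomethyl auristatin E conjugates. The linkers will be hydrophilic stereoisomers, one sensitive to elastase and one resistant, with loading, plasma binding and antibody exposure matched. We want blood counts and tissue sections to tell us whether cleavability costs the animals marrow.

Most people would first dose once and count reticulocytes a week later. But reticulocytes reflect recent production, which by then is near normal with either linker.

Assume, as is likely but unproven, that cleavage adds injury with each dose. The gap should then widen with repetition. Four weekly doses do produce marked depletion with the sensitive linker and little with the resistant one.

Therefore, give 10 mg/kg intravenously on days 1, 8, 15 and 22, and decide from blood counts on days 23 and 29 plus day 29 marrow cellularity.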